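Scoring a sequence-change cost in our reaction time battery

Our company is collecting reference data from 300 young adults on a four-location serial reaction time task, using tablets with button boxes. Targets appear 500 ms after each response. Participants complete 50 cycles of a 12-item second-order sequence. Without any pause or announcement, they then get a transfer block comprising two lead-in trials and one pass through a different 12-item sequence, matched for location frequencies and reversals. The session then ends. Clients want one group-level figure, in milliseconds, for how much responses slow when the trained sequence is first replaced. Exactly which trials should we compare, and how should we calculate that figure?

Training occupies trials 1 to 600, the lead-ins are trials 601 and 602, and the new sequence occupies trials 603 to 614. In a second-order sequence, each target is predicted by the preceding two. The lead-ins establish that context for the new sequence, but their own contexts straddle the join and fall outside the matched set, so they belong in neither average.

The baseline must represent performance just before the change. An average over all training would include slow early responses and understate the cost, while the fastest training cycle would overstate it. Fatigue may accumulate over 600 trials, but no pause intervenes to relieve it, and the final cycle lies only seconds from transfer. Drift across that gap should be negligible, so the absence of a closing trained block does little harm.

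Composition is the next possible confound. Fingers differ in speed, and reversals tend to be slow, so comparing only the first few transfer trials would mix these effects with the sequence cost. Complete cycles preserve the matching on both. Learning of the new sequence could dilute a long transfer block, but in a single pass none of its triplets has yet recurred. Any surprise at the change is part of the requested quantity.

Twelve trials per condition would give a noisy individual score, but only a group figure is needed. For an illustrative trial-to-trial standard deviation of 100 ms, each person's difference carries about 41 ms of sampling error, which falls to about 2.4 ms across 300 people. A longer baseline therefore gains little.

For each participant, subtract mean correct-response time on trials 589 to 600 from mean correct-response time on trials 603 to 614, omitting the two lead-ins. Report the mean of the 300 differences in milliseconds, with its 95% confidence interval. This can be taken with high confidence as the initial sequence-change cost.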